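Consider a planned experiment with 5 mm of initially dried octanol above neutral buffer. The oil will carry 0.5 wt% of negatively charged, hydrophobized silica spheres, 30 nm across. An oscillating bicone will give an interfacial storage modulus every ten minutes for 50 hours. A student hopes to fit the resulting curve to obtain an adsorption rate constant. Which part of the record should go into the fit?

Fit only the part recorded before settling begins, and only with separate evidence that the particles adsorb. A mass balance shows why.

Oil of density ρ and depth h, holding a particle mass fraction w, contains wρh of silica per unit area. A close-packed monolayer of spheres with diameter d and density ρₚ holds about 0.6ρₚd. If a fraction f leaves the bulk, it can supply

N = fwρh / (0.6ρₚd)

monolayers. This silica settles even from initially dried octanol, and f can reach about 0.2 in a day. With densities of 0.83 and 2.2 g/cm³, N is about 100. Adsorbing one layer would account for very little of that. The remainder probably rests above the interface and adds torque, explaining why the modulus keeps rising past two days.

To locate the cutoff, follow supernatant concentration, haze and deposit for 50 hours in dry oil, saturated oil and dry oil over buffer, each 5 mm deep in the cell's material. Then compare pendant drop tension with a particle-free blank. If that demonstrates adsorption, fit the points before the cutoff. Otherwise, present them without an adsorption constant.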